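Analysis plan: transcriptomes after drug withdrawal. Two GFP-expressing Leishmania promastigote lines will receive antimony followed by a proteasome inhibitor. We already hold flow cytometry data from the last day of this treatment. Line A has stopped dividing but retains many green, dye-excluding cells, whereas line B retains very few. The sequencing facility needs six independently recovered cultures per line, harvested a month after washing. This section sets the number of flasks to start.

Flask numbers will come from a regrowth pilot. Arrested cells can retain GFP and intact membranes yet never divide, while a few competent cells can refill a flask, so line A may recover less often than B. For each line, we will wash independent cultures treated on the final schedule and estimate p, the fraction multiplying within a month, with a binomial interval. We will start the smallest n giving P[Binomial(n, p) ≥ 6] ≥ 0.95. That means 40 flasks at p = 0.25 and eight at p = 0.9. We will also check n at the interval's lower end.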